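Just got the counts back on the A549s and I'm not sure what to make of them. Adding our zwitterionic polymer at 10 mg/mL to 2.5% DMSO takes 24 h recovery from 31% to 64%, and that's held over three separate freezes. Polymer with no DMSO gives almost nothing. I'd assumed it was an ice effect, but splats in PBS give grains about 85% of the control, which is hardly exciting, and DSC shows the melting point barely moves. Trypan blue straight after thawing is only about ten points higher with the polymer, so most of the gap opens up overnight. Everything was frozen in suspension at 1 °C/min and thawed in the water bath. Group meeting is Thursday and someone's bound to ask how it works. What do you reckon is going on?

My best bet is that the polymer reduces sublethal membrane damage during freezing and thawing, so fewer cells die overnight. Trypan blue misses cells that are intact at thaw but go on to apoptose or fail to attach. Needing DMSO fits a polymer that works outside the cell while DMSO protects the inside.

I'd consider four explanations, in this order:

1. It limits membrane or osmotic injury as salts concentrate between the ice crystals, as proposed for polyampholytes. Compare LDH release after thawing, then see whether it protects unfrozen cells taken through cold hypertonic saline and back.

2. It reduces intracellular ice by helping cells dehydrate, which neither splats nor melting points would reveal. Look for more shrinkage and less sudden darkening on a cryostage, seeding ice at the same temperature in each run.

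3. It inhibits recrystallization more strongly with cells present. Cells may change how a polymer behaves around ice, though that's uncertain for yours. Splat buffer, polymer, cells, and polymer plus cells in triplicate, all with 2.5% DMSO, using washed A549s at your freezing density. If the polymer cuts grain size by a clearly larger percentage with cells than without, inhibition may contribute. If it stays weak, that mechanism is much less likely.

4. It helps after thawing, with residual polymer supporting membrane repair or attachment. In that case, adding it only at thaw should reproduce some of the benefit.

The quickest useful recovery experiment is to thaw DMSO-only vials, if you have spares, and split them into untreated, polymer added at thaw, and a caspase inhibitor such as Z-VAD-FMK at 20 to 50 µM. Run polymer-frozen cells alongside, with and without inhibitor. Measure caspase 3/7 at about 6 hours and count both attached and floating cells at 24 hours. If late polymer does nothing, it probably acts during the freeze and thaw. If the inhibitor narrows the gap, apoptosis accounts for part of it. Plenty of live floaters would point to attachment.

For Thursday, I'd say: "It doubles 24-hour recovery in low DMSO across three freezes, mainly by reducing delayed cell loss. Recrystallization inhibition is weak in cell-free PBS and the melting point barely changes, so our working hypothesis is membrane protection, though we haven't excluded intracellular ice or tested recrystallization with cells present." Expect someone to ask how it compares with 10% DMSO, so include that in your next freeze.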